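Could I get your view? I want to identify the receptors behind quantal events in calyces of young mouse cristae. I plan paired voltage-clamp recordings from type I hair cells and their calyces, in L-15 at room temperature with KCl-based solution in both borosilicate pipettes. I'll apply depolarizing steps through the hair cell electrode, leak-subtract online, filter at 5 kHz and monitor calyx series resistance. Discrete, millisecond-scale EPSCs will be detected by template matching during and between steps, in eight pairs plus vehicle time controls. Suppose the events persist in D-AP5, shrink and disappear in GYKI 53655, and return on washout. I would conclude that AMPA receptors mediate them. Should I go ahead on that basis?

The main question is whether anything besides receptor block could make the events disappear. Whole-cell dialysis can run down hair cell release over roughly tens of minutes, about as long as two drug applications and a washout. Rundown would not reverse on washing, however, and the vehicle controls cover the same period. Rising calyx series resistance could also hide small events, but it is being monitored.

The enclosed cleft raises a question of drug access. A small molecule diffuses ten to twenty micrometres in roughly a second or less, so even a hundredfold slowing would allow entry within minutes. Reversible block by GYKI would itself show that bath drugs reach the synapse.

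Potassium can accumulate in the same cleft during depolarization and drive a substantial inward current in the calyx. That current develops over roughly tens of milliseconds or longer, while fast resistive coupling follows the voltage step. Neither should resemble scattered millisecond events or vanish reversibly in GYKI. Leak subtraction could introduce inverted or scaled events from its own sweeps, but these would still originate in synaptic currents. The 5 kHz filter has a rise time of roughly 0.07 milliseconds, comfortably fast enough for detection.

Magnesium in L-15 would suppress NMDA currents at negative holding potentials, so persistence in D-AP5 cannot show that NMDA receptors are absent. The proposed claim does not require that, since it concerns only the fast events recorded. GYKI 53655 distinguishes AMPA from kainate receptors well at usual concentrations, and events that shrink before disappearing fit postsynaptic block better than reduced release probability.

Go ahead as planned. If the stated pattern appears with stable time controls, the risk of misidentifying the receptor is low, and AMPA receptors can be said with high confidence to mediate these quantal events under the recording conditions.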